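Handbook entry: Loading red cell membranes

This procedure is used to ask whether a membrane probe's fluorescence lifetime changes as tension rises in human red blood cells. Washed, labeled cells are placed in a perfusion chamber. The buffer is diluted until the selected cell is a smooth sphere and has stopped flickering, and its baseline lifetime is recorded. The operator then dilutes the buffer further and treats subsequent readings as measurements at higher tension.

Swelling can leave tension unchanged when a cell has area to spare, as a folded leukocyte does. Reports on such cells conflict, so check tether force before adapting this procedure to them. Here the baseline cell is already a taut sphere, and mature red cells have no internal membrane supply. Further swelling raises tension, so proceed normally.

1. Record the baseline osmolarity for each cell, because cells become spherical at different dilutions.

2. Lower osmolarity in steps of about 0.5%. Area follows volume to the two-thirds power, and the membrane tolerates only a few percent of stretch.

3. Read the lifetime at a fixed, short delay after each step, because solute leakage can gradually relax the load.

4. Run an exchange with unchanged buffer to identify effects of flow or illumination.

5. Stop when the cell loses hemoglobin contrast, because rupture releases tension.

6. Compare the readings taken before rupture with baseline. These can be treated as higher-tension readings because the added volume had to stretch the membrane.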